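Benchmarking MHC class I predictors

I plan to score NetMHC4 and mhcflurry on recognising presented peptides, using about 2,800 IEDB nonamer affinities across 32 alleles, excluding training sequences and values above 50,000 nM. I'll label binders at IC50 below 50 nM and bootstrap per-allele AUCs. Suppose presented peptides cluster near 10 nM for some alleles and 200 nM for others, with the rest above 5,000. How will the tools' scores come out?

Both tools should score well on the 10 nM alleles, but their AUCs for the 200 nM alleles will be misleadingly low, unstable or undefined.

The cutoff would be harmless if it separated presented peptides from the rest for every allele. At 200 nM, however, most presented peptides are fourfold above it and become negatives. If none falls below 50 nM, there are no positives and no AUC. If a few do, the tools must rank them above other presented peptides of similar affinity, which is much harder.

As a rough illustration, if presented peptides make up 40% of the negatives, a tool that recognises them perfectly but orders them randomly scores 0.8 instead of 1.0. Bootstrapping cannot repair those labels. Sharing them doesn't guarantee a fair comparison either, because they reward fine affinity ranking instead of recognition.

Put the cutoff in the gap, at around 1,000 nM for the distributions you describe, or use allele-specific thresholds, ideally anchored to eluted-ligand data. Then recompute the AUCs and report the number of positives per allele.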